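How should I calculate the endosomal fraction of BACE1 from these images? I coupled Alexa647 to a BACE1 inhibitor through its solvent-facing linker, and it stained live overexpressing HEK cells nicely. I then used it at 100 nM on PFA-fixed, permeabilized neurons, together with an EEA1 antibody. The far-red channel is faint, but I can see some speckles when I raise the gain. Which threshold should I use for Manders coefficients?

A coefficient calculated now could describe background instead of BACE1. The dye helps determine an inhibitor's affinity, even on a solvent-facing linker. Alexa647 can cost roughly a hundredfold in potency relative to Alexa488 or Alexa568, leaving a probe that stains live overexpressers but fails after fixation. That pattern is not established for every inhibitor, so assay your conjugate alongside its parent, and check whether pretreating fixed neurons with 2 µM unlabeled inhibitor abolishes the speckles. If binding is weak or the speckles persist, remake the probe with Alexa488. Quantify overlap once you have blockable staining.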